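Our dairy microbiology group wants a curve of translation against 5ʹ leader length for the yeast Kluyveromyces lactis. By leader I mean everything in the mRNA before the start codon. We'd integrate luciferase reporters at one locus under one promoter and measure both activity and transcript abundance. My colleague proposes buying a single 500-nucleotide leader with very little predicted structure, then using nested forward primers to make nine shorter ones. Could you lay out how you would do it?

Nested primers would change the cap-adjacent sequence and the motif content along with length. In Saccharomyces cerevisiae reporters, extending a predicted unstructured leader from 50 to 500 nucleotides lowers translation some eightfold, but only about twofold with a fixed cap end and no known repressive cytosine-rich motifs. Should your yeast share that sensitivity, the proposed curve could be much too steep.

1. Minimize predicted pairing while excluding upstream start codons and, as a precaution, those motifs. Include the junctions.
2. Hold the first 50 nucleotides constant. Extend the leader's 3ʹ end in steps of 50 up to 500, keeping the immediate start codon context.
3. Recheck folding within the whole mRNA at each length.
4. Tabulate base composition, motifs and adenine-rich tracts against length. Such tracts can mildly boost translation in S. cerevisiae and might hide a cost.
5. Independently design another motif-free 500-nucleotide leader sharing only the two ends. Compare luciferase per mRNA.
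6. If they differ, redesign and compare again. Where the weaker leader has more cytosine, first try banning adjacent cytosines, an unproven remedy that could raise adenine content. Blame a particular motif only after mutating it alone.
7. If they match, vary shared biases, such as adenine richness, at constant length before accepting a length effect.

You might ask, "What actually makes the steep version so steep, and would the answer change what I build?"

Probably cytosine-rich motifs pile up as the leader grows. It could instead be that each truncation places different bases beside the cap and alters ribosome recruitment. That is unsettled, but your constructs would be the same either way. The design guards against both, and the second long leader tests for a contribution from the interior without requiring you to know which motifs your species responds to. Order the fixed-end series and the extra leader together.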